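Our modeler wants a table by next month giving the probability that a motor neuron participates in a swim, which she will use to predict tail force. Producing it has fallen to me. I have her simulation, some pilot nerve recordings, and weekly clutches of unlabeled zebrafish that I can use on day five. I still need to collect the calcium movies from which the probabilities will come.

Her force predictions will inherit whatever bias my labeling introduces. If I remove muscle for access, I could lose motor neurons, whose axons apparently take up the dye, and count interneurons instead.

Peeling is enough. I'll skin both sides of each anesthetized larva's midbody, keep the muscle whole, apply about 40 µM Calcium Green-1 AM for an entire hour away from light, and wash.

She should allow for missing roughly a sixth of the pool and including a few strays. Those are tentative proxy-dye estimates, which I'll test with Rhod-2 AM against GFP-marked motor neurons.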